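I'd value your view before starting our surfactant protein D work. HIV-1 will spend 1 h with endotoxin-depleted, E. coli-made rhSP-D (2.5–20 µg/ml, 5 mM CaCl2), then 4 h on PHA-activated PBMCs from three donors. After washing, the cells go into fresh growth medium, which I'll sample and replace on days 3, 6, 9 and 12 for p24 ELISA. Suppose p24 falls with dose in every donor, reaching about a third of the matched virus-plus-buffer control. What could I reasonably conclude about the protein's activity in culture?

A p24 ELISA measures capsid protein in the medium, whether or not it belongs to infectious particles. The signal reflects how many cells became infected, how well they survive and produce virus, and any leftover inoculum.

If rhSP-D had no antiviral activity, p24 should match the buffer control at every dose unless something else lowered it. Cell loss is the obvious candidate, since fewer living cells would yield less p24, and SP-D can influence lymphocyte activation. To explain a two-thirds reduction, however, a four-hour exposure would have to remove or lastingly suppress a substantial share of the target cells in all three donors, even allowing for amplification during viral spread. That is a lot to expect from a host collectin at these concentrations, washed away before culture. Endotoxin depletion reduces the main bacterial confounder, and matched buffer accounts for the calcium. Viable cell counts in parallel uninfected, treated wells would document the point, but toxicity is the less likely explanation.

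Carryover could also distort the signal, either through residual input p24 or through rhSP-D interfering with the ELISA. Washing and repeated medium replacement greatly dilute both, and p24 lacks the glycans that SP-D recognises. Control p24 rising after day 3 would confirm that new production is being measured.

The reasonable conclusion is that rhSP-D inhibits HIV-1 infection of activated PBMC cultures in a dose-dependent way, reducing p24 output by about two-thirds at the most effective dose for this virus preparation. Its presence only before and during inoculation suggests an early effect, consistent with binding envelope glycans. The experiment does not distinguish entry blockade from virion aggregation or an effect on cell susceptibility, and it does not establish protection in vivo.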